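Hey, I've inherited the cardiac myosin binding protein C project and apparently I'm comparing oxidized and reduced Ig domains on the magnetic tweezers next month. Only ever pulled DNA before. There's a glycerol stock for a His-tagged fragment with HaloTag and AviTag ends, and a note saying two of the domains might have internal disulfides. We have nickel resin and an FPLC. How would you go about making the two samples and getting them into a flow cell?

I'd make one batch, oxidize half and reduce the rest. First check the sequence and structural models for plausible cysteine pairs, since this cytosolic protein will probably emerge reduced.

Express in BL21(DE3) with 0.5 mM IPTG overnight at 18 °C. Purify on nickel, biotinylate with BirA, then gel filter into HEPES with 150 mM NaCl, pH 7.4, without EDTA. Keep half in 1 mM TCEP. Buried cysteines can resist peroxide alone for days, so give the other half 1 mM CuCl₂ plus 0.3% hydrogen peroxide overnight, add EDTA and repeat gel filtration to remove oligomers. Pilot this at 4 °C and room temperature, checking intact mass and both tags' binding, since it can damage side chains and biotin. If it fails, try milder 50 µM copper phenanthroline for 30 minutes at room temperature, CyDisCo expression or cycling tethers through unfolding and refolding in oxidized glutathione. Chemical unfolding risks killing HaloTag.

Treat aminosilanized glass with glutaraldehyde, attach amino reference beads and HaloTag amine ligand, then quench with Tris and block with BSA. Add roughly 1 to 10 nM protein for 30 minutes, wash and add streptavidin M-270 beads. Check that your magnets reach about 100 pN, since Ig domains need more force than most DNA experiments.

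Pull the reduced sample first. Expect roughly 25 to 35 nm of contour length per typical domain, and less with a disulfide. Reduced domains can be stronger, so unfold everything or you'll overestimate oxidation. For the best control, add 10 mM neutral TCEP while holding an oxidized tether unfolded. Once it refolds, its short steps should become full length on subsequent pulls.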